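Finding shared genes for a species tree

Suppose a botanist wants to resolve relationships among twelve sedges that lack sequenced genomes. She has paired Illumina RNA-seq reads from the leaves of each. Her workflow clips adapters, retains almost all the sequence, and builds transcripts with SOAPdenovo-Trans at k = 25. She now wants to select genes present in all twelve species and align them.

The genes recoverable from RNA-seq reads depend on how well the trimming suits the assembler. Gentle trimming slightly helps Trinity and Trans-ABySS, but can halve conserved gene recovery in this workflow, leaving few genes shared by every species. Before selecting orthologs, run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Losing about a quarter of the reads is acceptable. On these reads, SOAPdenovo-Trans at k = 21 or with multiple k-mers may equal or surpass Trinity. Rankings vary, so compare their BUSCO completeness and draw orthologs from the better assemblies.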